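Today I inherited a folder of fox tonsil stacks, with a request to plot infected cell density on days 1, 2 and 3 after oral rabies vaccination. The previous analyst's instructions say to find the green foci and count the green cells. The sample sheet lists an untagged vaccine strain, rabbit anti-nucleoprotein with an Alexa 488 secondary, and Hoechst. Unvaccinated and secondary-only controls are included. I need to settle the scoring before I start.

My first question is what makes these cells green. If it were GFP expressed by the vaccine, I would worry about days 2 and 3, when some fox tonsil cells stain strongly for nucleoprotein yet show no reporter fluorescence. Counting by GFP would then shortchange the end of the series.

Here the strain is untagged, and the green comes from Alexa 488 marking nucleoprotein. These cells are already being identified by the antigen I would choose, so I can follow the instructions as written.

I will set a threshold from the two controls, locate green foci in the overviews, and count each nucleated cell with cytoplasmic signal above it. I will look for inclusions and flag loose debris or staining restricted to phagosomes. For each fox, I will divide the count by all the volume surveyed, including stretches without foci, and plot that against day.

In the legend I will call them nucleoprotein-positive cells, because the protein can linger and staining alone cannot tell me whether a cell still produces virus.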